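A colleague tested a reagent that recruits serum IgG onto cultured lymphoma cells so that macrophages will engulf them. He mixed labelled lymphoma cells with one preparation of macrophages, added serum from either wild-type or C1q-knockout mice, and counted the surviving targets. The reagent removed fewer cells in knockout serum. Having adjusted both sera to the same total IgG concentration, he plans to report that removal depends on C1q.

The conclusion is premature, because changing the serum changed the source of IgG as well as removing C1q. Knockout mice may have a different subclass mixture, and equal amounts of different subclasses can give very different uptake. His adjustment leaves that explanation open.

He should add one batch of polyclonal IgG to both sera before adding the reagent, choosing the amount by titration. Each serum needs reagent and vehicle wells, with and without the supplement. He should also measure subclasses in the original sera and confirm that IgG alone leaves the targets intact. Once cell loss has plateaued, he can calculate 1 − (treated survivors / mean vehicle survivors) for each serum and IgG condition, and report the difference between sera with a confidence interval.

If shared IgG erases the difference, C1q is unnecessary under those conditions, though a lower reagent dose might reveal a modest contribution. If the difference holds, C1q becomes the likelier explanation. Adding purified C1q to knockout serum and blocking it in wild-type serum would then test that directly.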